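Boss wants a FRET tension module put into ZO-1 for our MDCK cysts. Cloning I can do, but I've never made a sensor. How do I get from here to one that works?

Start by asking for the existing one. The Balda and Matter labs, with Daniel Conway, have a ZO-1 tension sensor for MDCK cells. Even if you change the fluorophores, borrowing their insertion site could save months.

If you build your own, the module must sit between the anchor and the pull: after the N-terminal PDZ, SH3 and GUK region that binds junctional proteins, and before the actin-binding region. Try two or three poorly conserved, unstructured sites in parallel. I'd use the classic TSMod, with mTFP1 and Venus around a flagelliform spring, because its roughly 1 to 6 pN range suits the low forces expected. A ferredoxin-like module gives a sharper switch near 4 pN if the response proves too shallow.

Clone the controls alongside it. You need a no-force version lacking the C-terminal actin-binding portion, a donor-only version to define zero FRET, and ideally separate donor-only and acceptor-only constructs to coexpress as a test for intermolecular FRET, since ZO-1 packs densely. Sequence the whole plasmids.

Make stable lines and sort for near-endogenous expression. PiggyBac is convenient because the insert, around 7 kb, packages poorly in lentivirus. Check for full-length protein by western blot, and check that both sensor and no-force control colocalise with occludin. The best functional test is rescue of ZO-1/ZO-2 double-knockout cells, which also removes competition from endogenous protein.

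Validate in live monolayers first, preferably by FLIM, or by ratiometric imaging with bleed-through controls. A working sensor usually shows lower junctional FRET than the no-force control, and the gap narrows after 30 to 60 minutes in 10 to 30 µM Y-27632. Expect only a few percentage points. Occasionally a truncated control shows less FRET than a working sensor, possibly because truncation alters the module's conformation or attachments. So if the gap is absent or reversed, test the sensor against itself before trying another site: Y-27632 should raise its FRET relative to vehicle, and briefly raising contractility with calyculin A should lower it. If it responds, keep it and report relative changes within that sensor.

Then move to cysts, grown on a thin Matrigel layer with 2% in the medium to keep them within the objective's reach. Compare constructs at matched depth and cyst size, checking that the control stays steady across the regions you compare, since shared shifts suggest an artefact. Allow four to six months overall.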